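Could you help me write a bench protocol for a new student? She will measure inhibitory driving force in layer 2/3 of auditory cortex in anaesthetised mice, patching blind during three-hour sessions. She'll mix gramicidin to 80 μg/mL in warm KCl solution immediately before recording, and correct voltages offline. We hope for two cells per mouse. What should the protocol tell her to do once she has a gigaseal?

People usually fret about online resistance compensation rupturing the patch in vivo, but since she is correcting offline she can leave it off.

What a beginner most needs is a rule for quitting a step that might never finish. Without one, she'll adopt a figure from some other setting, and if that setting is slower, she'll sit through long waits after the outcome is effectively decided.

The figure she will find is 30–60 minutes, from slice work. With your solution in living cortex, usable patches perforate within about 10 minutes, and those still above 100 MΩ series resistance reportedly never come good. She would lose 20–50 minutes per failure, which could easily cost her the second cell. This is practical experience from one laboratory, with no established explanation.

Tell her to start a timer at the seal and log resistance every 30–60 seconds using −10 mV steps. A roughly twentyfold fall within minutes is normal, and she can begin when it flattens below 100 MΩ. Have her plot her first attempts, and remake the solution if most fail. Put the stopping rule in bold: above 100 MΩ at 10 minutes, take a new pipette, even if there is a slow downward drift.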